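Graded knockdown screens are meant to find genes that one bacterial strain needs more than another. Each gene is suppressed by degrees, and the fitness difference is averaged across the range. With the most sensitive genes, both strains fail at nearly every strength, so the informative difference under gentle suppression almost vanishes. I mention this because blending a responsive part with others can hide it in any field, and your proposal is on my desk.

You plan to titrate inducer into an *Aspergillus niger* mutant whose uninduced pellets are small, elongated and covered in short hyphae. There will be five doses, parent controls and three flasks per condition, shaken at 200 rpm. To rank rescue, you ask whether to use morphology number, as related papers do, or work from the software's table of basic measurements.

Consider what that number blends, for it will only reflect an improvement that its other ingredient allows through. It is close to (solidity/aspect ratio)^1.5. Aspect ratio carries your signal, as gentle suppression does in the screen. But the uninformative strengths there only dilute, whereas solidity can actively oppose, making a helpful dose seem useless. A screener can keep hits from both the average and the gentle end, while you may need to drop one ingredient altogether.

Please use the table. As normal hyphae reappear in patches, solidity can fall enough to cancel the rounding, leaving morphology number unchanged despite rescue. Graph each measurement beside the parent's, and rank on the remaining gaps in diameter, aspect ratio and percentage of fungal area in pellets. The evidence for patchiness is only visual, so look at your own pellet margins before treating lost solidity as deterioration.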